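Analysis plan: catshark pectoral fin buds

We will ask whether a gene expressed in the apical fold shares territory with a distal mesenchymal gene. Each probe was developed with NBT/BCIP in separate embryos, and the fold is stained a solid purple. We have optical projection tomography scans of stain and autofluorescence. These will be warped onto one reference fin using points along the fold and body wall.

The fold both carries the dark stain and supplies our landmarks. Because the precipitate blocks autofluorescence, registration loses its guide there. We expect fold signal to spread into the mesenchyme and create false overlap, rather than shift outward and leave a gap. We will therefore restain using a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde. Evidence for the improvement is limited, so we will map known fold-only and mesenchyme-only markers and treat overlap of similar depth as unresolved. Even fluorescent maps cannot reliably separate touching layers, so any coexpression claim will require double-labelled sections.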